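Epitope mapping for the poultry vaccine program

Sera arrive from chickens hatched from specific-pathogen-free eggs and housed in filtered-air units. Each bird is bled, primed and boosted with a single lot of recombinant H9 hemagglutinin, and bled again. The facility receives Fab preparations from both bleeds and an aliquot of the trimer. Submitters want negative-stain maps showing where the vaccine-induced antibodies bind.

1. Read the exposure history. Older antigens are needed when earlier infection or vaccination may have primed antibodies that hold the current antigen too weakly for imaging. These birds have no such history.
2. Use the submitted H9 alone, because it both primed and boosted the response.
3. Complex each bleed separately, purify, and stain promptly with matched delays, so that dissociation does not skew the comparison.
4. Report sites gained after immunization. Label the rest undetected, since scarce antibodies can be missed.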